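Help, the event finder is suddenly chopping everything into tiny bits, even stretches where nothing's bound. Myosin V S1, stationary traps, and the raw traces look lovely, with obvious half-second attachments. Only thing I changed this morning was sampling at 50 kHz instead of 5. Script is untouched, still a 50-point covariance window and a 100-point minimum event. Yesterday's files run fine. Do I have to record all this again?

No, your recordings should be fine. The script counts points, so sampling ten times faster shrank your covariance window from 10 ms to 1 ms and your minimum event from 20 ms to 2 ms. That window contains too few independent bead fluctuations, so the covariance keeps crossing threshold even when nothing is bound.

- Set the window to 500 points and the minimum event to 1,000. Multiply any other point-based settings, such as smoothing or gap merging, by ten too.

- Check for a hard-coded 5 kHz sample rate, which would turn your half-second attachments into five-second ones and throw off any power spectrum calibration.

- Rerun one file and overlay the detections on the raw trace. The covariance histogram should have two clear peaks again. Reset the thresholds from those peaks if needed, since the noise may differ if your anti-aliasing filter follows the sample rate.

If it still misbehaves, decimate a copy of the data by ten with a routine that low-pass filters first, and run yesterday's script unchanged. That is also the easiest way to pool the two days.

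When you have a moment, define the settings in milliseconds and convert them to points using each file's sample rate.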